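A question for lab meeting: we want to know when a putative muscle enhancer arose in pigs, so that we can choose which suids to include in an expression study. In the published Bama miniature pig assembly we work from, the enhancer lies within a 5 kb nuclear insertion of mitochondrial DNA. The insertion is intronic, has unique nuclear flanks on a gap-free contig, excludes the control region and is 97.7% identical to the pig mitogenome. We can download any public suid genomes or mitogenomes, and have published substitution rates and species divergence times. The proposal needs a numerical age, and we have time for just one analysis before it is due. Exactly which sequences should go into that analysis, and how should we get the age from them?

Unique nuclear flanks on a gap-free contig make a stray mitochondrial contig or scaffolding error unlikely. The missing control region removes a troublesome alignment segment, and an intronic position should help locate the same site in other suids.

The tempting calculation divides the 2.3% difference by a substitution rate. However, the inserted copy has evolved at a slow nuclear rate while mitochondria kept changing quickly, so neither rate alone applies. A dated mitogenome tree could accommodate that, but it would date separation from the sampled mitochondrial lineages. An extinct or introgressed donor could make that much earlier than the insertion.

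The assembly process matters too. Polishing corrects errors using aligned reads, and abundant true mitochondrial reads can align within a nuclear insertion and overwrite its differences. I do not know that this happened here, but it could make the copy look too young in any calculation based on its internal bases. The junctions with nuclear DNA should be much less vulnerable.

Can those junctions lead us to a trustworthy interior? Scoring them alone would only place the insertion between two species splits, possibly millions of years apart. However, they also let us extract the same locus from independently built assemblies. Copies inherited from one insertion change slowly, so they should be almost equally similar to the mitogenome. If Bama stands several points above other pigs, overwriting is the likely explanation. Only that check can show whether it happened, or how badly.

I would build one alignment of the full insertion and flanks from Bama, several independent Asian and European pig assemblies and other suids, together with the matching segment of suid mitogenomes. I would compare each copy's mitochondrial identity and date only the sequence on which independent assemblies agree, excluding Bama if it is an outlier. The age is approximately the corrected distance to pig mitochondrial DNA divided by the sum of the mitochondrial and nuclear rates.

As a precaution, I would check that estimate against the carriers and clean empty sites in the same alignment, and quote a range, since a divergent donor could inflate it. I am confident in this choice of sequences and moderately confident in the clock.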